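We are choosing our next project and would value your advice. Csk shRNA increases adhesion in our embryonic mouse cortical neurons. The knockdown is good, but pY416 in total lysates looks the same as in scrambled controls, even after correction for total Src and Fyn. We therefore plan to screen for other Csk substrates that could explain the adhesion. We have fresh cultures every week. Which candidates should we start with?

Start with Src and Fyn, which you have not excluded. Csk restrains them at the plasma membrane, and unchanged internal kinase can mask activation there.

Label intact knockdown and scrambled neurons with sulfo-NHS-biotin at 4°C, quench, and extract in 1% Triton with protease and phosphatase inhibitors. Omit SDS so the kinases remain attached to labeled surface proteins. Save input, capture the remainder on streptavidin, and blot both for pY416. Compare pull-down/input ratios within each pair. If knockdown raises the ratio while input holds steady, test whether adhesion depends on these kinases before screening.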